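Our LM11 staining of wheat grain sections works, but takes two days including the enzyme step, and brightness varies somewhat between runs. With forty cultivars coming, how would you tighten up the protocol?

I'd keep the chemistry that works and concentrate on batching, with a reference in every run. Two days matters little if you stain twenty slides at once, whereas drift between runs can pass for a cultivar difference.

Assuming resin sections, cut them at one thickness, say 1 µm, from mid grain onto adhesive multiwell slides. Use at least three grains per cultivar with duplicate sections, and put each grain in a different run, randomising positions. That gives three runs, each containing all forty cultivars. Put a section from one reference block on every slide, and include no primary and no enzyme controls in each run.

The enzyme step is my first suspect for the variation, since partial digestion changes how much epitope is exposed. Use one lot, stored as the supplier directs, and fix the units per ml, pH, time and temperature in a prewarmed humid box. Next come antibody dilution and evaporation, so buy enough of both antibodies for the study, make one master mix per run and cover each well with 20 to 30 µl.

To fit one day, try two hours of enzyme, 30 minutes of blocking in 3% milk in PBS, 90 minutes of LM11 at your current dilution (typically 1:10) and an hour of secondary at about 1:100 in the dark. Give three five minute washes after the enzyme and each antibody. Compare this with your present method on adjacent sections from three contrasting cultivars, including a doubled digestion time. If longer digestion is still brighter, keep it overnight and start the next batch while staining the first.

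Mount in antifade and image after the same delay each time, with fixed illumination and an exposure that leaves your brightest cultivar unsaturated. Measure the same regions, subtract background and normalise to the slide's reference. A Calcofluor counterstain lets you outline walls independently of LM11, so weakly labelled ones still get counted.

If any cultivar stays blank beneath the aleurone, try 0.1 M NaOH for 30 to 60 minutes on an adjacent section, washing to neutral before blocking. In oat, alkali exposes xylan there that arabinofuranosidase leaves masked, probably by removing acetyl groups, though wheat may differ.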